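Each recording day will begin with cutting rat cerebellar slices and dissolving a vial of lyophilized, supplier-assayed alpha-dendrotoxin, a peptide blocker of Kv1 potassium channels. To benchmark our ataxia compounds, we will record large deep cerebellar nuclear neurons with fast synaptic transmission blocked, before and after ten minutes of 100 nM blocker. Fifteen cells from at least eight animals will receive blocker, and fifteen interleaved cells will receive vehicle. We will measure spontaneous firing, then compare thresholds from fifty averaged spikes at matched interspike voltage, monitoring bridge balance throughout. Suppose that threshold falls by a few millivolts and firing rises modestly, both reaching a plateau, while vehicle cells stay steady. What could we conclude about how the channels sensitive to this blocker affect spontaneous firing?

A few millivolts is small enough for the electrode to produce, so we first need to believe the voltage trace. Bridge error equals injected current times uncompensated resistance, and 100 pA across a 5 megohm mismatch gives only half a millivolt. We are monitoring the bridge anyway. Offset drift or gradual dialysis should also appear in the interleaved vehicle cells, which stay steady, while averaging fifty spikes reduces random noise about sevenfold.

Next, threshold could move simply because the cell is firing differently. It depends on the preceding voltage through sodium channel inactivation, but matching interspike voltage largely removes that influence. Any extra inactivation left by faster firing would tend to raise threshold, so it would hardly explain a fall.

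The blocker could also be acting on neighbouring terminals, which carry Kv1 channels of their own. With fast transmission blocked, however, altered release has lost its main route to the recorded cell. Slow receptors remain, but the dominant input is inhibitory Purkinje terminals, and extra GABA acting on those receptors would tend to slow firing. An intrinsic action explains the two changes together much more readily.

That leaves whether a modest effect merely reflects poor delivery. Alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6 at low nanomolar concentrations, so fresh, assayed material at 100 nM leaves room for some loss to tubing and tissue. If penetration were still limiting at ten minutes, we would expect the response to be growing, whereas both measures have levelled off. A modest change also makes physiological sense, since these channels open near threshold and oppose depolarization while other conductances drive the pacemaking.

We could conclude with good confidence that dendrotoxin-sensitive Kv1 channels normally hold spike threshold a few millivolts higher and modestly restrain spontaneous firing in these large neurons under our slice conditions. The design supports that reading, and we should go ahead with the benchmark as planned.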